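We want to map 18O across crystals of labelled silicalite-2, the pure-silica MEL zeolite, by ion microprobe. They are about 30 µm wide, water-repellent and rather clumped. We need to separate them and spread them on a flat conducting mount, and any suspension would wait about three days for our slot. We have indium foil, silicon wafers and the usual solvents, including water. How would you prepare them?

The step to think about is any wait in a liquid containing the element you mean to map. A solid that resists wetting may still admit a few molecules, and these can swap atoms with it as bonds break and heal. The crystals can look perfect afterwards.

If you dispersed yours in water, ordinary oxygen could replace some 18O. Your values would read low, and any uneven loss might be mistaken for a pattern left by the labelling.

Other pure-silica zeolites can begin exchanging with liquid water within hours at room temperature, even without detectable silanols. A stirred week replaces roughly 10–50% of their oxygen, often with little change in diffraction. For large, unstirred MEL crystals this is a suspicion, and I can't give its size.

I would tease the clumps apart dry, press the crystals into indium, and store the mount in a desiccator. If you need a suspension, use dry hexane just before mounting. Should water prove unavoidable, first give a small portion the same three days, agitation and drying, and compare its 18O/16O ratios with those of dry-mounted crystals.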